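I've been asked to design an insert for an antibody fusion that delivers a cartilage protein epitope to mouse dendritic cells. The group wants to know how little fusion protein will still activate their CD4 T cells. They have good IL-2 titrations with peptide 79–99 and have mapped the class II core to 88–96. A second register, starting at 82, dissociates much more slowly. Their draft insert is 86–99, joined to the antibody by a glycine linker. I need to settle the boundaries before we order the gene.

First, I'll move the start to 84 and keep 84–87 native. P1 is 88, and the default start is four residues earlier, at P-4. The draft starts at P-2, which preserves the conserved backbone hydrogen bonds, but native residues farther out can contribute severalfold to potency. Losing them could inflate the very dose we're trying to estimate.

I can't count on the linker to fill in. Glycines restore length without the side chains and may recover only part of the activity. The penalty can also persist inside a carrier, at roughly twofold.

Next comes the other register. Its P1 is 82, so starting at 84 already removes that anchor, and I won't cut further to chase the others. Had its P1 fallen within 84–87, I would have kept it unless removal proved helpful or we needed a single register. Slow dissociation alone doesn't establish competition, and our register may look misleadingly unstable if it was measured with trimmed flanks.

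The core stays native too, since stronger anchors can improve binding while sharply reducing recognition.

Before cloning, I'll order the parent, 84–99, 85–99 and 86–99, all with the same terminal chemistry. I'll add 84–99 with glycines at 84 and 85 to separate length from side-chain effects. Then I'll titrate all five together and fit:

response = baseline + (maximum − baseline) × dose / (EC50 + dose)

A shorter version qualifies only if it preserves both the parent's EC50 and its maximum across repeated experiments. If disrupting the other register improves activity, I'll suspect real competition.

P-4 is a cautious default, resting on one allele and mainly one epitope, with the separate roles of P-3 and P-4 unresolved. Our titrations may permit a shorter insert. Until they do, I'm planning on 84–99, with the linker outside it.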